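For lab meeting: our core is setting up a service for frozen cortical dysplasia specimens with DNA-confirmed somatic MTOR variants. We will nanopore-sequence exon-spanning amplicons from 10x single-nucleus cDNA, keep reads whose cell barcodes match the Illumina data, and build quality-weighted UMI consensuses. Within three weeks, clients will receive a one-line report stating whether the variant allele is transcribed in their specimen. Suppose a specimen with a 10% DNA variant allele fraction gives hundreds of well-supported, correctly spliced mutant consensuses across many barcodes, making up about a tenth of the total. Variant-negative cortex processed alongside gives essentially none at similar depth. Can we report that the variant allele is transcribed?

Our claim is only that the variant allele is transcribed in this specimen, so let's ask what else could produce these molecules. Nuclei contain genomic DNA, and we know that DNA carries the variant. But our consensuses are correctly spliced across exons, which genomic carryover would not explain.

Next we have nanopore error. Consensus building suppresses random errors, although a systematic miscall in an awkward sequence context could survive it. That miscall would also appear in variant-negative cortex, where we see essentially none at similar depth. The same comparison weighs against recurrent reverse-transcription or PCR errors and against contamination of shared reagents. Sporadic errors would not plausibly put the exact DNA-confirmed change into a tenth of our molecules.

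Could we be counting a few molecules many times? UMI errors and PCR chimeras can inflate counts, but we have hundreds of well-supported consensuses across many Illumina-matched barcodes. Ambient RNA or barcode swapping could assign a transcript to the wrong nucleus, which would matter if we were naming the mutant cell types. Here, though, ambient RNA from the specimen is still RNA that the specimen transcribed.

We can also check the proportions. A 10% DNA allele fraction suggests that about a fifth of cells are heterozygous, and comparable expression would give roughly a tenth mutant transcripts, as observed. Capture bias or differences between cell types could shift that fraction, but our report does not depend on its precise value. Nor does using nuclear RNA limit us, since we make no claim about export, translation or pathway activation.

The risk of a false positive is negligible on these results, and we can issue the line as planned: the variant MTOR allele is transcribed in this specimen.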